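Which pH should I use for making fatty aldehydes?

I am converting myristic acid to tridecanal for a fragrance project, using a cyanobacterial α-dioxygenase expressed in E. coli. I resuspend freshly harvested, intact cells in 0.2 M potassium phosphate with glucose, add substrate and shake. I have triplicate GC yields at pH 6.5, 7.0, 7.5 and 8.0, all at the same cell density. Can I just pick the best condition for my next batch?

Yes. Plot the mean yield and its scatter against pH, and take the best condition. If neighboring values are indistinguishable, choose one in the middle of the plateau. Keep cell density, substrate loading and aeration the same for the next batch, and check that the pH holds to the end.

Buffer choice becomes a concern when an α-dioxygenase is directly exposed to the solution, as in an assay of purified protein. Phosphate and some sulfonate buffers, such as PIPES, can then remove much of its activity, and a universal mixture containing them can distort the entire pH curve. That work calls for separate acetate, Tris and glycine buffers, compared at matched pH.

Your enzyme, however, is inside intact cells. Whole cells can convert fatty acids in 0.2 M phosphate, probably because they regulate their internal phosphate. You have also measured yield under the very conditions you intend to use. Keep your buffer, and report the result as the best medium pH for whole-cell conversion.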